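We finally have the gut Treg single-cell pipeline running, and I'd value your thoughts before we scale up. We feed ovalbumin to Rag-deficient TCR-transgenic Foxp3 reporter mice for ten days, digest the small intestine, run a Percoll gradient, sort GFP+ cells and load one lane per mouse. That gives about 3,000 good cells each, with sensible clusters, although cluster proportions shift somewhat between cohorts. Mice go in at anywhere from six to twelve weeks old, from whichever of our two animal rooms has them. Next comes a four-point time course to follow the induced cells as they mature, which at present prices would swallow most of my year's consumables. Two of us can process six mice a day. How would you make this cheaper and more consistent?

Hashtag each mouse and pool each day's harvest into one lane. Lanes are your main expense, and four mice should give about 12,000 cells, with most doublets identifiable by their tags.

1. Stagger the feeding starts so that every harvest includes all four time points, which keeps batch effects separate from maturation. Four harvests give four mice per point in four lanes instead of sixteen.
2. Use one room, one diet and a narrow age window, say seven to nine weeks, balancing sex and litter across time points. Microbiota and age are the likeliest sources of your shifting proportions, so check your existing data against both.
3. Use your two spare daily slots for unfed littermates, analysed by flow, to confirm that the Tregs depend on feeding. Rag-deficient DO11.10 mice can have gut Tregs without ovalbumin, which could pass for mature induced cells. This varies between labs, so check before scaling up. If you find an appreciable GFP+ population, tag and sequence it too, and try a purified diet to lower it.
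4. Keep the enzyme lot, digestion time and harvest hour fixed, and compare mice rather than individual cells statistically.
5. Sequence to about 20,000 to 25,000 read pairs per cell, topping up only if needed.

Pilot the hashing on two mice first, since digestion can weaken tagging and washes cost cells. Add the tags with your sorting antibodies, wash, and sort everyone into one tube. If tagging is poor, try lipid tags or on-chip multiplexing.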